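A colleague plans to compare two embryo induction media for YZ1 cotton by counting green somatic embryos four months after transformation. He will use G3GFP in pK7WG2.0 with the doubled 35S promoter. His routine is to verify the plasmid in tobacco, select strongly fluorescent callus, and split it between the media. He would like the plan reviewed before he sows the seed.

The reporter should change. G3GFP will pass both of his checks, yet it is pale in four-month embryos, so he risks undercounting on both media. Under the same promoter and in the same vector, sfGFP and Clover match it in callus and remain bright in embryos. The promoter can therefore stay. Any other green variant would need judging in embryos from independent lines, because early brightness does not predict the later signal. He should rebuild with sfGFP or Clover and split several independent lines between the two media.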